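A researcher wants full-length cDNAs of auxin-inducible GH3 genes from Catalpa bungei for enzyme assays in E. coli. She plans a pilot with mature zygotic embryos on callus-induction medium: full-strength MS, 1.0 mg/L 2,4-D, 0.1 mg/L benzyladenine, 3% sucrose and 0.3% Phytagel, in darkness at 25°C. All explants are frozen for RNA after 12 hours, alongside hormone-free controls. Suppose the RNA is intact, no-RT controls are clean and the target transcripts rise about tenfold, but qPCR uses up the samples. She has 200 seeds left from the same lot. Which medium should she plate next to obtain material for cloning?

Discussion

The material needs to supply intact GH3 messages in enough abundance for reverse transcription and PCR across the coding sequence. The pilot gave good RNA and roughly tenfold induction, so the question is whether anything about cloning makes those conditions unsuitable.

First, consider the auxin. Many GH3 enzymes conjugate IAA much more readily than 2,4-D, which might suggest switching to the natural hormone. However, the inducer only has to activate transcription, and the pilot shows that this medium does so for her targets. Substrates will be chosen later, in assays of protein made in E. coli, and the inducer does not alter the encoded enzyme.

Second, callus media containing 2,4-D are associated with somaclonal variation, an unwelcome prospect when sequence matters. That concern arises from prolonged culture and repeated cell division. Twelve hours allows little or no division in mature embryos, so she is effectively giving a short hormone treatment. For the same reason, it is irrelevant whether this recipe ultimately produces good callus in Catalpa.

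Third, the signal might reflect something other than useful induction. Excision and sucrose can change gene expression, but the hormone-free controls shared both, and clean no-RT reactions argue against genomic DNA. Benzyladenine may contribute, yet separating its effect would not improve the template. A short qPCR product does not prove that a whole coding sequence will amplify, but intact RNA makes that likely, and any remaining difficulty would concern primers or reverse transcription rather than the medium.

Finally, the remaining seeds come from the same lot, so their response should be comparable. Individual embryos may carry different alleles, as they would on any medium, and ordinary sequencing of the clones will show which she has.

She should plate the same medium again: full-strength MS with 1.0 mg/L 2,4-D, 0.1 mg/L benzyladenine, 3% sucrose and 0.3% Phytagel, in darkness at 25°C, harvesting at 12 hours. This is very likely to provide the cloning material she needs.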